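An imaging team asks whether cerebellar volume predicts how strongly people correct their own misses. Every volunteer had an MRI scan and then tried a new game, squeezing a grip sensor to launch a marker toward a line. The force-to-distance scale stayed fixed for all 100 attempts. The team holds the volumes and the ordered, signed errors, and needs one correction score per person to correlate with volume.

Score each person from steady-state attempts only.

**Why exclude the beginning?** Large, same-signed errors made while learning the scale dominate the slope, so volume might merely correlate with initial guesses.

**How is the steady state found?** Grow a window backward from the last ten attempts to the first, one at a time. Keep the window whose robust mean error has the narrowest 95% confidence interval, and check that it looks flat near zero.

**What enters the correlation?** Use the negative slope from robustly regressing error change on current error, with an intercept, within that window.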